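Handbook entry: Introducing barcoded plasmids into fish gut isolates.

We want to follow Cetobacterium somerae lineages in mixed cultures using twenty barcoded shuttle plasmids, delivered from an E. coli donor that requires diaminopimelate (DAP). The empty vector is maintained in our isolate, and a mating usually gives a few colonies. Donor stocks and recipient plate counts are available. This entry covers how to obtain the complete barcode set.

Colony yield equals recipient number times transfer efficiency, and the stress that improves efficiency differs between organisms. Borrowing a heat shock may therefore achieve nothing. Ethanol can give roughly fourfold better transfer into Fusobacterium animalis, but that evidence is narrow and may not apply here.

1. Split several independent recipient cultures three ways: untreated, 12% (vol/vol) ethanol for 15 minutes, and 42°C for 15 minutes. Splitting separates treatment effects from culture differences.
2. Wash every portion before adding donor, so that no ethanol reaches the donor.
3. Count viable recipients before and after treatment. If survival is poor, reduce the dose or time.
4. Mate anaerobically with DAP, then select without it to remove the donor.
5. Compare both total transconjugants and transconjugants per recipient. Choose by total yield, because killing recipients can inflate the ratio.
6. Scale up the best condition. Recovering k equally abundant barcodes with 95% probability takes about k × ln(20k) independent transconjugants, or 120 here. Divide by your measured efficiency to find the recipients needed.
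7. Collect extra colonies and genotype them, because uneven pools and siblings reduce coverage.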